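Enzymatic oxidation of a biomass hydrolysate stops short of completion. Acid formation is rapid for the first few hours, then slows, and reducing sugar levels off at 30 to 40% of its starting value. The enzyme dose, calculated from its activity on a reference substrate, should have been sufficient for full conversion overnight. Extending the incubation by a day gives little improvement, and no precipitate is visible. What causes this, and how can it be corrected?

My best bet is that the acid has pushed the pH out of the enzyme's working range. If you already control pH, suspect sugars that the enzyme oxidizes poorly.

1. Acid production easily overwhelms a 50 mM buffer. Measure the final pH, then hold it at the optimum with NaOH, which also helps hydrolyse inhibitory lactones.
2. The remaining sugars may be poor substrates. Reducing sugar assays count xylose, arabinose and oligomers that your reference activity says little about. Identify them by HPLC, then add a suitable hydrolase or an oxidizing enzyme with broader specificity.
3. The enzyme may be inactivated, especially by peroxide if it is an oxidase. Add catalase from the start, at roughly 100 to 500 U/mL.
4. The electron acceptor may be running short. Improve aeration and replenish any mediator.

To distinguish these, split the stalled mixture, restore the pH and shake with plenty of headspace. Give one portion nothing more, one fresh enzyme plus catalase, and one reference substrate. Recovery in the first indicates pH or oxygen, recovery only with enzyme indicates inactivation, and oxidation of just the added substrate indicates specificity.

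If none responds, suspect hydrolysate inhibitors such as phenolics, and try dilution or activated charcoal.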